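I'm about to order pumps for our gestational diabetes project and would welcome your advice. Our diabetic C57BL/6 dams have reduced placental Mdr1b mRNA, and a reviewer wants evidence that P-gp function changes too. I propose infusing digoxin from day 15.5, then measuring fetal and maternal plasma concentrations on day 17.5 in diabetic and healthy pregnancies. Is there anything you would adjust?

A quick digoxin run could declare function normal despite a substantial loss. This slender, poorly permeant drug is thought to pass through gap junctions between the mouse's two syncytial layers, avoiding the P-gp located there.

Load the pumps with paclitaxel, whose bulk and lipophilicity favour the membrane route. Try 3 µg/h for 48 hours and verify steady state. Diabetes may alter protein binding, so obtain each group's maternal and fetal unbound fractions by equilibrium dialysis and report free-concentration ratios. Since the mechanism is unconfirmed, add knockouts to demonstrate sensitivity.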